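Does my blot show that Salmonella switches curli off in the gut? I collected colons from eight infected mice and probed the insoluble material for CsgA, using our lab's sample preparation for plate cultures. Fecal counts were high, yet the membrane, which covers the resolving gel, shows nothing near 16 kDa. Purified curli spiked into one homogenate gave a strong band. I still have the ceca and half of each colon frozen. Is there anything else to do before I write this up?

Writing it up now could mean reporting curli as absent when it never entered your gel. The single formic acid exposure in culture protocols can leave essentially all detectable tissue curli in the well. Your spike does not exclude this, because purified fibers may dissociate more easily.

Grind the remaining tissue under liquid nitrogen, including the ceca, which often give stronger bands. For each 50 mg, boil for 10 minutes in 500 µL of SDS sample buffer, centrifuge for 5 minutes at 25,000 × g and give the pellet two 500 µL water washes.

Then run three full cycles. In each, add 500 µL of fresh 90% formic acid under a fume hood, hold the suspension at −80°C for an hour and lyophilize for 24 hours on equipment rated for acid. Finally, add 50 µL of 1× sample buffer, clarify and load 20 µL at once without boiling.

Blot the stacking gel and wells too, and include identically processed uninfected tissue. Check for both monomer and dimer. If specific signal stays at the top, add cycles before calling the result. Support for three cycles is limited and qualitative, so let the wells guide you, and read each negative alongside that mouse's bacterial count.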